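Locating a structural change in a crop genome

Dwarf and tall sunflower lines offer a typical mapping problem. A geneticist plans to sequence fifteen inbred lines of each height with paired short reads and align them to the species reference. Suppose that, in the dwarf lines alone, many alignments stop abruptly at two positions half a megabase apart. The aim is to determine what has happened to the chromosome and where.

Such positions are candidates until each has been sequenced across. Association with height shows that the reads follow an allele, but it does not show that they are correctly placed. At the KIT locus of cattle, one segment missing from the reference can generate genotype-linked clipping at both its own position and a distant, intact one, because the aligner must make do with partial matches. Whether sunflower alignments behave this way is unsettled, so neither position should be accepted or dismissed on clipping alone.

Prepare high-molecular-weight DNA from dwarf and tall lines. Inbreds suit the purpose because heterozygous templates favour amplification of the shorter allele. Run long-range PCR across each position from cleanly aligned flanks, size the products and sequence them with long reads. Spanning genomic long reads from a homozygous dwarf also serve. An uninterrupted match to the reference means that the site is intact.

Correct any recovered segment with short reads, locate it by BLAST and build it into the reference, refining the junctions until clipping there ceases. Remap all thirty lines, inspect both positions, and assign breakpoints only where the dwarf sequence departs from the original reference.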